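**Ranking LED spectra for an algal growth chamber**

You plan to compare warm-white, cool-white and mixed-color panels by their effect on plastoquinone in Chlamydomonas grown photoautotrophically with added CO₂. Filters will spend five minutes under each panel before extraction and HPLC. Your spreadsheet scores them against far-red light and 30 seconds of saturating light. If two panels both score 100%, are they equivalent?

**Diagnosis:** A capped score can hide differences. In these cells on filters, five minutes of weak white light favoring photosystem II leaves approximately two-thirds of total plastoquinone reduced. Saturation reaches approximately half, even with the plastoquinol oxidation inhibitor DBMIB.

**Check:** Divide each replicate between two equally handled filters, one saturated and one under your most reducing panel. A consistent excess under the panel shows that saturation isn't the maximum.

**Action:** Remove any cap from 100 × (F − F_far-red)/(F_saturation − F_far-red), where F is reduced/total plastoquinone. Start by trying F as your headline comparison.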